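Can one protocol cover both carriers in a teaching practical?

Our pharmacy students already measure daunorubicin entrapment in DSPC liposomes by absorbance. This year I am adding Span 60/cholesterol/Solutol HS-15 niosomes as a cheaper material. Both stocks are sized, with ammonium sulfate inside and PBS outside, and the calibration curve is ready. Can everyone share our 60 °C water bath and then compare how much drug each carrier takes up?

Best answer: Heating in neutral buffer is standard for rigid liposomes, but it could handicap your niosomes, whose gradient appears to leak away when hot. Give them an hour on the bench, shielded from light, after exchange into 0.1 M Tris at pH 9.0. With doxorubicin, staying cool helps, and that buffer gives about double the entrapment PBS does.

Daunorubicin needs its own check, so rehearse both temperatures in both buffers. Add a tube without vesicles, since precipitate mimics entrapment, and niosomes prepared entirely in Tris, since uptake alone does not prove a gradient.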